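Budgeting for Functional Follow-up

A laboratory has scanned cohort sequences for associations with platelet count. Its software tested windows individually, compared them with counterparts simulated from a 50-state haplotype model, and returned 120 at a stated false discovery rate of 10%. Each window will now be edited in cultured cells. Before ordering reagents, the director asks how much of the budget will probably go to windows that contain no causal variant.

Such lists arise when real windows outscore synthetic controls called knockoffs. Individually tested windows borrow signal from linked causes, which hidden Markov knockoffs may underreproduce. Even with 50 states and common variants, wasted experiments can therefore average more than twelve.

Regenerate the controls sequentially, regressing each variant on neighbors beyond its tight cluster and their completed knockoffs, then adding permuted residuals to the predictions. Verify this generator with your score across hundreds of simulated traits with known causes. Only if false selections average at most 10% should you budget roughly 0.10 × new list size × cost per experiment.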